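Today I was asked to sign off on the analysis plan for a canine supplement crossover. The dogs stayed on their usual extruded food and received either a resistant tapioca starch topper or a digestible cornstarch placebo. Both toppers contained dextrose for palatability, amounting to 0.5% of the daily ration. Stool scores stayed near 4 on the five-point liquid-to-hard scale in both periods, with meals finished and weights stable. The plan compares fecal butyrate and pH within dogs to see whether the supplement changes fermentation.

Dextrose becomes a concern when it stands in for the whole starch portion of a control diet, approaching half the food. Dogs can then get diarrhea, and the resulting fecal changes can pass for a treatment benefit. Our dogs received half a percent, identically in both periods, on top of their normal meals. There was no large sugar load peculiar to the placebo, and the firm stools and steady appetites agree with that. The placebo comparison is sound.

I will approve the plan. We will calculate butyrate per gram of dry feces as the wet value over the dry matter fraction, then estimate supplement minus placebo within dogs, allowing for period. We will estimate the pH difference the same way and give confidence intervals for both. The routine tolerance summary and the measured resistant starch in each topper belong in the report as usual.

Two treatments are enough for this question. Higher butyrate with lower pH would support increased fermentation from the tapioca supplement at the dose given.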